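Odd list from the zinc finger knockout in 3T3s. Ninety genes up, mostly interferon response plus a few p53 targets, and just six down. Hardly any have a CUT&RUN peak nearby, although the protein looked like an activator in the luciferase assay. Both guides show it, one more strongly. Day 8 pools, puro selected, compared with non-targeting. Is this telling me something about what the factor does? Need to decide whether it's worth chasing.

Probably not. Losing an activator should lower genes near its peaks, and your list looks more like stress. I'd give it one control experiment, with these causes in mind, likeliest first:

1. Cutting itself can induce p53 and interferon genes, and non-targeting guides don't control for that. The stronger guide may simply cut more, on or off target. Compare with two intergenic cutting guides.
2. Virus dose or selection may have differed between preps, leaving some pools with more viral exposure or dying cells. Match titres at an MOI around 0.3, and harvest at equal density after several days off puro.
3. The effect could be real but indirect. Some zinc fingers, particularly KRAB proteins, silence retroelements, so check for peaks and increased expression at repeats, keeping multimapping reads.

Repeat with those controls and a guide-resistant cDNA rescue, confirm protein loss, and run qPCR for Ifit1, Isg15, Cdkn1a and Mdm2 at days 4 and 8. For day 4, sort if you can, or match puro exposure. Drop the signature if intergenic guides reproduce it. Chase it if it is specific to your guides and rescues. If the result is ambiguous, CRISPRi avoids cutting altogether.

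Meanwhile, check whether any of the six down genes have peaks, since those are your best candidates for direct targets. There may have been more earlier, as responses in dividing pools can fade by about day 7, perhaps through selection or compensation. That may not hold in 3T3s, so sequence the day 4 samples before deciding that the factor activates little.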